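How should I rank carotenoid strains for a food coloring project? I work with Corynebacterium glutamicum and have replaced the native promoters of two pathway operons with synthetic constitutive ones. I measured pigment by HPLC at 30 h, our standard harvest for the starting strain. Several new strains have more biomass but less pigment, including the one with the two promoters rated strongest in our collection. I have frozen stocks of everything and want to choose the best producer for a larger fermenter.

Rank each strain at its own best harvest time, which means collecting production curves. A single reading mixes up when production starts, how fast it runs and how long it lasts. The label "constitutive" guarantees none of these.

In Streptomyces, swapping native promoters for strong ermEp1 derivatives can delay product by about half a day and extend accumulation by days. The evidence is limited even there, and the cause is not proven. Your organism and promoters differ, so allow for a shift and measure it.

1. Screen combinations of both promoters in a host that tolerates the pigment. If you need more variety, randomize them together while preserving the −10 and −35 boxes. Test around a hundred clones, including a harvest well after the parent's optimum.

2. Put most of your effort into triplicate time courses of the parent and shortlisted strains. Start with samples every 12 h for at least 96 h, adding closer points around the parent's onset and the following hours. Record dry biomass and each carotenoid.

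3. Give onset as the interval between the last negative and first positive samples, allowing for pigment carried in with the inoculum. Continue until production plateaus, watch for losses, and set a harvest for each strain.

4. Attach every native and synthetic promoter under comparison to a reporter, using the same host, medium and sampling times. Calculate (sample activity − promoterless activity) / dry biomass. These curves separate timing from strength. Check the operons' own expression by measuring RNA.

5. Select on the pigment you want, with single replacements as controls for balance. Driving both operons hard can change the mixture while reducing the total, so keep pairs with one strong and one moderate promoter in contention.

If a strain remains behind once all the curves have leveled off, you can fairly call it a poorer producer.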